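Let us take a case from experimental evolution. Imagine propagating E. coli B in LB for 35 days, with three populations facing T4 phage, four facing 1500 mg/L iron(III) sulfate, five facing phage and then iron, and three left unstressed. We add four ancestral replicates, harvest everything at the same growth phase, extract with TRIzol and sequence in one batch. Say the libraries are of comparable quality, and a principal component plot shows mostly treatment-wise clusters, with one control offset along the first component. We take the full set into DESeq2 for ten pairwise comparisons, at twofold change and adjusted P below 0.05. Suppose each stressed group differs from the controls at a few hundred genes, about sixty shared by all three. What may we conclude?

The offset control deserves attention because all three stress comparisons share it, so its peculiarities could appear as a common response. To create a twofold difference alone, it would need roughly fourfold higher expression than the other two controls, while even zero expression would lower their mean by only a third. Such disagreement also raises DESeq2's dispersion estimate, and extreme counts can be flagged by Cook's distance with three replicates. With comparable library quality and mostly treatment-wise clustering, ordinary divergence between evolving populations is the likeliest explanation. It may shift borderline calls, but is unlikely to manufacture hundreds. Retaining it is reasonable, and a rerun without it would show which individual genes are sensitive.

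Adaptation to LB could also resemble a stress response, but the unstressed populations underwent the same 35 days, so comparisons against them account for it.

The results support the conclusion that each regime produced an expression profile distinct from passage alone, with about sixty genes altered under all three. Those whose changes agree in direction are candidates for a common response, bearing in mind that the comparisons share controls and the sequential regime includes both stresses. Showing that particular genes cause resistance would require functional tests.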